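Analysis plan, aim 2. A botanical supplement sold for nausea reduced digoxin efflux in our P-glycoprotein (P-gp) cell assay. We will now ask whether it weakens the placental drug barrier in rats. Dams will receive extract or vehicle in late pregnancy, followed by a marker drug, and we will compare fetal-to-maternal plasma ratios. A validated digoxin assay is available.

The marker will be paclitaxel. Rats, like mice, have two syncytial layers connected by gap junctions. In mice, P-gp lies between these layers, and narrow, poorly membrane-permeable digoxin appears to bypass it through the junctions. Digoxin could therefore make a real inhibitor look inactive, whatever it showed in cells. Paclitaxel is lipophilic and wider than the roughly 1.4 nm pore.

1. We will infuse to a plateau, confirmed by serial maternal samples, and collect all litters at the same gestational age.
2. We will measure unbound fractions (fu) in maternal and fetal plasma from each group by equilibrium dialysis, since altered binding could mimic altered transport.
3. The endpoint will be (fetal concentration × fetal fu)/(maternal concentration × maternal fu), compared between extract and vehicle.
4. Group sizes will rest on the expected fold change, R/[1 + a(R − 1)], where R is the rise with complete loss of P-gp and a is the fraction of activity remaining.

The bypass is inferred from limited mouse evidence. A pilot with an established inhibitor will check that paclitaxel responds in rats and approximate R.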